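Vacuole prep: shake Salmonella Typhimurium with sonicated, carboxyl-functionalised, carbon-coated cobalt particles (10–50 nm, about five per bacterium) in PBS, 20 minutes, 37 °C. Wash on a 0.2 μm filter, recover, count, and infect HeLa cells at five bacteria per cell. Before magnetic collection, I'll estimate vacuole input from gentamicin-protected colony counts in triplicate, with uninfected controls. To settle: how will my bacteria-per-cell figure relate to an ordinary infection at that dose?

Salmonella enters HeLa cells by swimming into contact, docking, and injecting effectors through its SPI-1 type III secretion needles, which make the membrane ruffle and engulf it. The cobalt particles sit on the bacterial surface and provide a handle for the magnet later. Sonication disperses them, and the 0.2 μm filter retains bacteria while letting free single particles through.

Could the attached particles block the needles or hinder uptake? They would have to cover a good part of the surface or add substantial bulk. A bacterium has roughly 5 μm² of surface, and even a 50 nm particle covers only about 0.002 μm². Five of the largest would cover roughly 0.2%, and five of the smallest far less. Each bacterium expressing SPI-1 has multiple needles, so an occasional particle landing beside one leaves the others free. The added volume is also negligible compared with what a ruffle engulfs. Twenty minutes in PBS is a mild treatment, and counting after recovery means that losses on the filter don't lower the dose.

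My bacteria-per-cell figure should therefore be about the same as for an ordinary infection at five bacteria per cell, given the same growth phase and infection time. As usual, only a fraction of the inoculum will invade, so the figure will be well below five. I'll divide the mean gentamicin-protected count by the number of HeLa cells and use that to estimate vacuole input.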